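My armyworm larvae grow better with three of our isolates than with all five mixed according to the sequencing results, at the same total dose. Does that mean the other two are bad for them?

Not necessarily. My first suspicion is the proportions. At the same total dose, adding two isolates dilutes the other three, perhaps severely if those two dominated the reads. Read share is also a poor guide to cell numbers, because 16S copy number, extraction and primers all skew it. The two could instead be outcompeting the helpful strains, or really be harmful at that dose.

To separate these, compare the three at their usual dose, the three at the reduced dose they had in the mix, and the usual three with each extra isolate added on top, then both. Include all five in equal numbers, your original mix and an uninoculated control. Set doses by CFU, since OD means different things for different strains. Start with about 30 individually housed larvae per group, spread across egg batches, and weigh them at a fixed age.

If the reduced three grow as poorly as the original mix, dilution is enough to explain it. If adding an isolate on top slows growth, plate some guts and test it alone. Loss of the helpful strains suggests competition, while growth below the uninoculated control suggests harm.

If equal numbers work, use that mix. Otherwise, cut the offending strain tenfold to a hundredfold before dropping it, since a natural community needn't be the one that maximises growth. If your reads came from RNA, the recipe may have oversupplied strains rich in ribosomes. That skew varies between systems, so check against a DNA profile and test those proportions too.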